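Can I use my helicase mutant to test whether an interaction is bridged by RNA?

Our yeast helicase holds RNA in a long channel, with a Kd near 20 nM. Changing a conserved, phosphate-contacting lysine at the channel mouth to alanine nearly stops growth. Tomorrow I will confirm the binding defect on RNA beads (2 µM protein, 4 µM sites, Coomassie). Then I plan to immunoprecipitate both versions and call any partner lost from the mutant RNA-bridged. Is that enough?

No, because your mutant may well still hold RNA. It lacks one peripheral contact and keeps the rest of the channel, so expect tomorrow's band to match wild type or be slightly weaker, however sick the yeast are.

The fraction bound is f = [S − sqrt(S² − 4PR)]/(2P), where P is total protein, R is total RNA sites and S = P + R + Kd. Your conditions give 99%, and a tenfold weaker mutant still gives 92%. Washing for time t leaves exp(−koff × t) of that without rebinding, so a stable complex would need a much higher dissociation rate, koff, to give a faint band.

An exposed lysine could also touch a partner directly, and you would mislabel that partner as RNA-bridged. Test bridging by immunoprecipitating wild type with and without RNase, then confirm with purified proteins.

Results with such mutants vary between labs, so check yours by titrating both proteins against trace RNA in a gel shift before calling anything a nonbinding control.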